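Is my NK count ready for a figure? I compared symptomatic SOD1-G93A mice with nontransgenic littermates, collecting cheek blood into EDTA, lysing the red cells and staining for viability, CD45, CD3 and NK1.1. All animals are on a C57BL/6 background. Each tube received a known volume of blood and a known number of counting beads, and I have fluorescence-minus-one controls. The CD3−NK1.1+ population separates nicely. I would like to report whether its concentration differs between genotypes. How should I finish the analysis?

The standard gate is suitable for these samples, so you can finish with the data you have.

There is a setting where it misleads in this strain. In symptomatic spinal cord, microglia and F4/80+ myeloid cells can themselves be NK1.1-positive. Because they are also CD45+ and CD3−, they get counted as NK cells. Reports differ between laboratories, so anyone analyzing cord should check with myeloid markers. You sampled blood, however, which contains no microglia or cord macrophages, and the problem has not been shown there.

Proceed as follows:

1. Check compensation and plot events against time, removing any stretches of unstable flow.
2. Gate the beads separately, before any cell scatter gate removes them.
3. Select lymphocytes by scatter, then single cells, then live CD45+ events.
4. Plot CD3 against NK1.1 and use your fluorescence-minus-one controls to place the boundaries. Apply the same strategy to both genotypes.
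5. Count CD3−NK1.1+ events as NK cells. Keep CD3+NK1.1+ events separate, since these are presumptive NKT cells.
6. Calculate NK cells per microliter as (NK events ÷ bead events) × (beads added ÷ microliters of blood stained).
7. Compare genotypes with each mouse as one observation, showing individual values and the difference with its confidence interval. Account for sex and collection day if those varied.

Make the bead-based concentration your main result. You can also show NK cells as a percentage of all live CD45+ cells, but that percentage can shift simply because another population, such as neutrophils, has changed.

Label the axis “NK cells per microliter of blood” and state the gate in the legend. Your conclusion will concern circulating NK cells, and you do not need to repeat the experiment with a larger panel to draw it.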